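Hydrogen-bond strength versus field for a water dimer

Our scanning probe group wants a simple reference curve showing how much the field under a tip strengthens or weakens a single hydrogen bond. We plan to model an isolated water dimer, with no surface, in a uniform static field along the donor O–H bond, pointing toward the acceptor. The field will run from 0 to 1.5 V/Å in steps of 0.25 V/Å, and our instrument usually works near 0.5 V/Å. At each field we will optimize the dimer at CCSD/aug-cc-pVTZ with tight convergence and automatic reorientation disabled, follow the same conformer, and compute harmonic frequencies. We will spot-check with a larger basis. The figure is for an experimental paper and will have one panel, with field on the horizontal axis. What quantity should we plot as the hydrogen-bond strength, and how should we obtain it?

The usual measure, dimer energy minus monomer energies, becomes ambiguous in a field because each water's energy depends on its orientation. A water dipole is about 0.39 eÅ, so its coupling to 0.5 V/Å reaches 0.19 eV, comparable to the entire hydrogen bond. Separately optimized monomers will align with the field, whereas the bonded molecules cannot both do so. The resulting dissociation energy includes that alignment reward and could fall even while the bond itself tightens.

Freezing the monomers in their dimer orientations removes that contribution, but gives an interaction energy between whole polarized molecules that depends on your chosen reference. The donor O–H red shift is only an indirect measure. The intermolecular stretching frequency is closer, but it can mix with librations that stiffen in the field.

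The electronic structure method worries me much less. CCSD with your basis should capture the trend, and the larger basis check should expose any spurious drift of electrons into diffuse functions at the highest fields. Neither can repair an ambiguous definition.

What settles the definition is asking what happens when this bond breaks under the tip. Both molecules remain in the field, and in your model nothing stops them from relaxing and aligning. That gives one definite reference state, and the alignment reward is a real part of the energy balance. A contact can become stiffer while costing less to break, so its stiffness or length cannot stand in for that cost.

Plot the binding energy, calculated as twice the monomer energy minus the dimer energy, with both evaluated at the same field. This needs only seven extra optimizations of a single water molecule, using the same method and basis and starting with its dipole along the field. State that reference in the caption, and mark 0.5 V/Å on the axis.

Your frequencies supply the red shift of the donor stretch, which is worth quoting as support where it follows the energy. The two may disagree near your working field, where alignment could cancel the gain from polarization. If binding is flat or dips there, report it that way.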